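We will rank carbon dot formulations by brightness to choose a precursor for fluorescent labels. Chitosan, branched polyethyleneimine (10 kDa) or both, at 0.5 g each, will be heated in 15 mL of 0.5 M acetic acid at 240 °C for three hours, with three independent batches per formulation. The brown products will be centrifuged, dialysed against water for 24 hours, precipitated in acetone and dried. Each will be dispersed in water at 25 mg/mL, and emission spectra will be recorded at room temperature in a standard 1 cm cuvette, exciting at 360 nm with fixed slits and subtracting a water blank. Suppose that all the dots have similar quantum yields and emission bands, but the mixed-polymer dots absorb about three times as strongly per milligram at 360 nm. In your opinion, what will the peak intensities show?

My first thought is that brightness is absorption multiplied by quantum yield, so the mixed-polymer dots should give three times the signal. That only holds while the sample absorbs a small fraction of the excitation light, ideally with an absorbance below about 0.1, and 25 mg/mL is a great deal of brown material.

As a rough estimate, such dots might have an absorbance of 1 to 10 per centimetre at 360 nm for each mg/mL, putting these samples at 25 to 250. Even if I am ten times too high, they are optically thick. A standard fluorometer collects light at right angles from the middle of the cuvette, but here the excitation will be absorbed mostly within the first millimetre or less. Subtracting a water blank cannot correct this inner filter effect.

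How much absorption would it take to change the ranking? The signal from the centre scales roughly as A × 10^(−A/2), where A is the absorbance across 1 cm. Tripling A triples the first term but shrinks the second, and the advantage disappears when the weaker absorbers reach an absorbance of only about 0.5. These samples should be far beyond that. Reabsorption of the emitted blue light will further penalise the darkest sample and may shift its apparent peak to longer wavelengths.

I therefore expect the mixed-polymer dots to show the lowest peak intensity, even though they are really about three times brighter per milligram. All the signals may be weak and distorted, possibly close to background. To rank them properly, I would dilute all formulations to the same mass concentration, chosen so that the strongest absorber is below 0.1 at 360 nm, probably in the tens of micrograms per mL, and confirm that a further twofold dilution halves the signal. The mixed-polymer dots should then come out about threefold ahead.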